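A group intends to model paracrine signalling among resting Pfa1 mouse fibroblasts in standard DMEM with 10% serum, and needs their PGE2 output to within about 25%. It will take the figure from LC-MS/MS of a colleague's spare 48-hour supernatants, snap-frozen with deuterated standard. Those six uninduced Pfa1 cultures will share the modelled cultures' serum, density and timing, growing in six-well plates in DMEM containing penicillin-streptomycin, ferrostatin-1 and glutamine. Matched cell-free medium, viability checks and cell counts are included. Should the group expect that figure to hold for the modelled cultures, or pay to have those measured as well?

Serum, density, timing and cell line all match, and uninduced Pfa1 cells retain GPX4, so the colleague's cultures should be resting too. The deuterated standard covers extraction losses and ion suppression, cell-free medium reveals PGE2 contributed by serum, and counts allow output to be expressed per cell. The figure should describe those six wells well.

What do they contain that the modelled cultures lack? Glutamine and penicillin-streptomycin are routine ingredients and give little cause for concern. Ferrostatin-1, however, is a radical-trapping antioxidant that suppresses lipid peroxidation, and it is no part of standard DMEM.

Could that matter in cells that are not dying? PGE2 is itself a product of arachidonic acid oxidation. Cyclooxygenase needs hydroperoxide to initiate catalysis, so its activity can respond to the cell's background peroxide level. Lipid oxidation can also influence arachidonate release and generate PGE2 and its isomers without the enzyme. Ferrostatin-1 could therefore lower the measured output without directly inhibiting cyclooxygenase or changing survival.

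Against that, intact GPX4 already keeps lipid hydroperoxides low, so the drug might have little left to suppress. But low peroxide levels are also where cyclooxygenase activation can become limiting. The argument cannot establish that any shift accumulated over 48 hours would stay within 25 percent.

Would the included controls expose such a shift? Viability and counts could be identical while secretion differed, and cell-free medium cannot report an effect on cellular metabolism. All six cultures receive the drug, so close agreement among them would say nothing about this bias.

The borrowed figure thus carries a credible risk of underestimating output, by an amount these samples cannot reveal. The group should pay to measure the modelled cultures in their own ferrostatin-free medium, using the same LC-MS/MS procedure, and put that value in the model.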